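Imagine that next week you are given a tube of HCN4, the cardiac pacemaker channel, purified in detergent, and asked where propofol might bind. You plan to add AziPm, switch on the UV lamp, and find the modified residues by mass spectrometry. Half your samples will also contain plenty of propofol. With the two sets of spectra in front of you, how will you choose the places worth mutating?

You will be tempted to believe only the labels that propofol chases away. Those are good leads, but consider the related channel HCN1. In detergent, its S6 helix takes up AziPm with no clear reduction from excess propofol. Right beside that label is a probable propofol site, supported by structure and mutagenesis. Your rule would throw it out.

Does the S6 label actually report drug binding? That remains open, because the probe could simply be sticking next door. And we are talking about one site in one preparation, so in HCN4 this is something to watch for.

Here is what you do. Write down every label that reproduces. Compare 1 millimolar propofol with matched vehicle, using 10 micromolar probe, and let protection set the order of work. Protected sites that label at low concentrations and plateau come first, provided their domain isn't known to be dispensable. Call the unprotected ones unresolved, and keep them. When independent structural or functional evidence shows a pocket nearby, perhaps a helical turn or two along, make the mutants.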